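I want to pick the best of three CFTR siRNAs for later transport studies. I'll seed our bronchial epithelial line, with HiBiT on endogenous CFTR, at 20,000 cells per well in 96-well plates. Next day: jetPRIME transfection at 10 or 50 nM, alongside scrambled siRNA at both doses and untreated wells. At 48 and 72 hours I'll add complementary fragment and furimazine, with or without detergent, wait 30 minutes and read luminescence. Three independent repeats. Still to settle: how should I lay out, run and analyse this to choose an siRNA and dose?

I first ask what lipid or polymer transfection was built around: dividing, subconfluent cells with accessible membranes. Bronchial cells lose those properties as they seal into a monolayer. At roughly 60,000 cells per square centimetre and only a day after seeding, mine should still be transfectable, though I'd aim for about half to two-thirds confluence. The detergent-free reading also relies on an extracellular tag. If mine is intracellular, only the lysed reading is useful.

Could toxicity masquerade as knockdown? Mimicking a 70% reduction would mean losing most of the cells, which is unlikely at these doses and obvious under a microscope. Dose-matched scrambled wells cover delivery toxicity. Modest sequence-specific loss could reorder close candidates, so I'd check cell number in sister wells.

I'd use separate plates for 48 and 72 hours, with separate intact and lysed wells. Nine conditions in triplicate in both modes take 54 wells, fitting the inner 60 of a white plate and leaving six for background, ideally untagged cells. I'd scatter positions, fill the edges with buffer, and keep transfection reagent volume and the 30-minute wait constant.

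After subtracting background, I'd express each well relative to scrambled at the same dose, time and mode, then average within each repeat. I'd choose the siRNA that consistently lowers total and, if measurable, surface CFTR most with cell number preserved, taking 10 nM if it approaches 50 nM and favouring knockdown sustained at 72 hours. I'd then confirm that it persists in the filter-grown cultures used for transport.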